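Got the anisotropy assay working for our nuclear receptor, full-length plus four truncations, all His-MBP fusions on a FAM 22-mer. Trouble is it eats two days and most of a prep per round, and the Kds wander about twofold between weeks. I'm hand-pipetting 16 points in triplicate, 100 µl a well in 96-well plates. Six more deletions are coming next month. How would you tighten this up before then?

I'd move to black, low-volume, nonbinding 384-well plates at 20 µl, and run 12 threefold dilutions in duplicate with a multichannel. That uses roughly a tenth of the protein, and all eleven constructs fit on one plate.

The drift most likely reflects active protein concentration. Freeze single-use aliquots, spin and remeasure A280 after thawing, and include 0.01% Tween-20 and fresh reductant. Check each prep's active fraction by titrating against DNA well above the Kd.

Use one batch of buffer and annealed probe, keep the probe below your tightest Kd (or fit the quadratic), and fix the temperature. Read at 30 and 60 minutes once to confirm equilibrium.

Run full-length on every plate and report relative Kds. If everything drifts together, suspect buffer, probe or temperature. If one construct wanders, suspect its prep.

Make the new fusions cleavable, since a tag can sometimes hinder a truncation while sparing full-length. Recheck key deletions against full-length with His-MBP removed, on both the 22-mer and 40 and 60 bp probes, which allow additional contacts.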